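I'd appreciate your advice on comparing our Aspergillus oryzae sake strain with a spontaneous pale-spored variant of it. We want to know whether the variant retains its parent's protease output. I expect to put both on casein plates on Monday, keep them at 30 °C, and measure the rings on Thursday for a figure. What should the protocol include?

Thursday's figure could show a loss of activity that isn't real, or hide one that is. This species overgrows its halo at 30 °C, so either strain could be underrated.

Prepare Czapek-Dox plates in which 1% casein replaces sodium nitrate, and a second nitrate-free set with 1% skim milk. A weakened variant may clear only the milk. Spot 1,000 conidia per strain in replicate, including a known producer. On Thursday, after 3 days at 30 °C, outline the colonies and transfer everything to 4 °C for 7 days.

The following Thursday, read the milk directly. Flood the casein with 0.4 M trichloroacetic acid immediately before measuring, since this finishes those plates. Report colony diameter beside clearing diameter, as weak producers can also grow more slowly on casein.

This timetable can expose a severalfold difference between relatives. Its ability to resolve small ones is unsettled, and it hasn't been shown superior to earlier readings or other holds. Use the plates as your qualitative figure, and assay supernatants before claiming that activity is retained, reduced or absent.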